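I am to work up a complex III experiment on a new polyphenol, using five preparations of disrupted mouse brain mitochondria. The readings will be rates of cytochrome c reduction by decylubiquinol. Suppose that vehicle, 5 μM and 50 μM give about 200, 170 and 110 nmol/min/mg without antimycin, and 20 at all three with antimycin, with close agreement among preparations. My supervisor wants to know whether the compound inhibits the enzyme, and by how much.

Complex III activity in this assay is the difference between two measured rates, so it can shrink because the total falls or because the antimycin-insensitive rate climbs. I need to know which of those I have before I interpret it.

The awkward case is the one that 50 μM resveratrol presents in freeze-thawed mouse brain mitochondria. Calculated activity drops, apparently through a higher insensitive rate with no fall in the total. That pattern leaves inhibition unresolved, and it calls for mitochondria-free controls and independent evidence. My compound is a polyphenol too, so both rates deserve a look.

Here, though, the rate with antimycin is 20 at every dose. Nothing extra is being subtracted from the treated samples, and the whole loss lies in the total. The ordinary calculation is the right one.

First, for every preparation and dose, I will call the rate without antimycin T and the rate with it B, and compute S = T − B. On these figures, S is 180 for vehicle, 150 at 5 μM and 90 at 50 μM.

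Next, I will take each change from that preparation's own vehicle and calculate confidence intervals across the five preparations, since they are my independent replicates. At the top dose, ΔS = ΔT − ΔB gives −90 − 0 = −90 nmol/min/mg. At the lower dose, it gives −30.

Then I will plot T, B and S against dose, all in nmol/min/mg, so that my supervisor can see the total descending above a flat background.

Finally, I will express each loss as a share of vehicle activity, which gives 30/180 and 90/180. I have no rising background to chase with extra controls. With these readings, I will report that the assay supports inhibition of about 17% at 5 μM and 50% at 50 μM.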